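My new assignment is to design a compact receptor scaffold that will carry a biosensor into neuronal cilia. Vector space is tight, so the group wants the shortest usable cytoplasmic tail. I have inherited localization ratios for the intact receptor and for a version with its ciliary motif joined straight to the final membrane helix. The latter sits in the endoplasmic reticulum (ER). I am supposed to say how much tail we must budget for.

It is tempting to budget for the whole tail, but these two constructs cannot set a minimum length. The direct fusion may have lost the basic residue that seats the helix on the cytoplasmic side. Part of the fix could cost a single codon.

I will check the junction for a deleted lysine or arginine. If one is gone, I will make tailless scaffolds with neither addition, the residue, the motif, and both, plus a neutral-residue spacing control. Export only with both would point to a masked motif. I will use a small tag at the far terminus, since the fluorescent sensor could conceal retention if placed at the cut.

Leaving the ER is only part of what we need. The background-corrected ratio of ciliary to whole-cell signal must beat an untargeted reference, including in neurons lacking the native receptor. Full-length and ER-resident proteins will mark the extremes.

The precedent is one receptor with incomplete rescue, so I will also test larger tail elements separately before quoting a length.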